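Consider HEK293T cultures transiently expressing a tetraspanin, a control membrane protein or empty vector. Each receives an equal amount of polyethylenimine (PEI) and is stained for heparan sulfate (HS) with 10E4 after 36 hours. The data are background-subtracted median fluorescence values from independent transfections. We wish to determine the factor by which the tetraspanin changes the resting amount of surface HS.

Staining reflects the HS remaining after delivery, and PEI promotes its internalization. Let U be the untreated signal, g the protein's effect on resting HS, and f the fraction retained after reagent exposure. In a simple model, empty vector gives U × f(empty), and the tetraspanin gives U × g × f(test). Their ratio is:

R = g × f(test) / f(empty).

Equal doses do not guarantee equal fractions. A protective protein gives R > 1 even when g = 1, and also exceeds a nonprotective control protein.

Isolating g requires delivery with f near one. Therefore, run all three plasmids with both Lipofectamine and PEI, harvesting alongside untreated cells without trypsin. Verify that lipid-delivered empty vector gives U, or else try electroporation. Confirm similar surface expression using a probe that does not bind HS.

The lipid ratio then estimates g, while log(R with PEI) − log(R with lipid) estimates reagent dependence. Calculate its confidence interval across transfections, since prior evidence for protection is limited. Signals above U with both reagents support g > 1, whereas PEI-only recovery toward U suggests protection.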